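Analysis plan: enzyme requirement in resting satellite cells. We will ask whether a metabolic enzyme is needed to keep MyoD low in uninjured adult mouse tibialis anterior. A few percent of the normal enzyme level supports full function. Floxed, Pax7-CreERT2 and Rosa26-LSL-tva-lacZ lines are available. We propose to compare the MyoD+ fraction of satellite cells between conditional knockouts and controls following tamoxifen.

The choice of perturbation determines what a negative result can mean. Where partial depletion is informative, defaulting to a knockout can waste months, since intravenous RCAS labels a scorable number of TVA-expressing satellite cells in this muscle despite favoring proliferating ones. That route performs unevenly between laboratories and calls for an in-house check. Here, however, a trace of enzyme is sufficient. Even a well-delivered hairpin would leave some protein, making an unchanged MyoD fraction uninterpretable.

Both knockouts and Cre-positive controls with wild-type alleles will receive tamoxifen. We will confirm recombination and loss of protein in isolated satellite cells, and set the harvest late enough for existing enzyme to turn over.

An observer blind to genotype will score MyoD in lineage-marked single cells. Each mouse will contribute one fraction, and we will report the difference between groups with its 95% confidence interval. Satellite cell numbers will be reported alongside it, because loss of activated cells could conceal an effect. We will proceed with the conditional knockout.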